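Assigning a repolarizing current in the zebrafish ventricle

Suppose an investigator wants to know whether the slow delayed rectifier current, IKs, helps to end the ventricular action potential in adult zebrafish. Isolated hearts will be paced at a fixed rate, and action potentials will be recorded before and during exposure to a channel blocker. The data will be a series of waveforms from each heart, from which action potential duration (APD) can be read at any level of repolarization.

A blocker's selectivity in humans need not carry over to fish. At 10 µM, the human IKs blocker JNJ303 prolongs the zebrafish action potential, yet it barely blocks expressed zebrafish Kv7.1/KCNE1, which is at least a thousand times less sensitive than the human channel. Its effect therefore does not identify IKs. It probably reflects another, unidentified target, although block of native channels with little KCNE1 remains possible.

The drug to use is chromanol 293B, which does block the zebrafish channel, applied with the rapid delayed rectifier, IKr, suppressed.

1. Measure APD at 25% and 80% repolarization. APD80 minus APD25 estimates phase 3.
2. Block IKr with 10 µM E4031 for 30 minutes and take a new baseline.
3. Add 100 µM chromanol while maintaining E4031, and record at 10, 20 and 30 minutes. Run E4031-only and chromanol-only hearts in parallel.
4. Express APD80 prolongation as a percentage of the baseline just before chromanol, and compare hearts with and without E4031 at equal times.
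5. Locate the delay. Chromanol lengthens phase 3, whereas JNJ303 delays early repolarization.
6. For direct evidence, voltage clamp oocytes injected with 50 ng of zebrafish cRNA, using KCNQ1 alone and 3:1 by weight with KCNE1. Test 0.01 to 100 µM blocker, looking for block at the concentration given to the hearts.

Chromanol alone has a small, sometimes undetectable effect that roughly doubles under E4031, while the effect of JNJ303 persists without growing. This contrast is not statistically established, so growth supports IKs without proving it. A negative result does not exclude the current. These patterns apply to adult male hearts at 1 Hz and 28 °C and need checking under other conditions.

Credit IKs when a larger effect under E4031, a late delay and block of the zebrafish channel agree. Otherwise, report the prolongation and leave the current unnamed.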